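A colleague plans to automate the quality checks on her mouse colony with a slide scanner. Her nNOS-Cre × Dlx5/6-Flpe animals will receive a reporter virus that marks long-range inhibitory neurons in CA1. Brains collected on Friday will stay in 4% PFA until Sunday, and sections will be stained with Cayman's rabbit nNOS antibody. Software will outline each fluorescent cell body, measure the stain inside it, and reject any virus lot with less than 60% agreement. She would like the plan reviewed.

The usual weekend fix followed by a cell-body count would reject good virus, because heavy fixation hides nNOS in these neurons. Expect only about one soma in three to stain that way, against about three in four after a brief, weak fix. A scanner cannot count signal that the preparation has lost, and its outlines will also miss cells that stain only in their dendrites. She should immerse the brains in 1% PFA, take them out before 24 hours have passed, and examine the dendrites of software-negative cells by confocal microscopy before rejecting any lot.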